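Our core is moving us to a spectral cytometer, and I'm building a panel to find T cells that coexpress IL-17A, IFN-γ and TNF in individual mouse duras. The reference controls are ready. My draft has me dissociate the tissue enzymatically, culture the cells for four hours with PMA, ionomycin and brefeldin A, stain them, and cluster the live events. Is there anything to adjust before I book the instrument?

A quick cluster map could miss rare cytokine combinations because the cells making them died during culture. Spectral unmixing cannot recover them, and dural cells are said to tolerate stimulation substantially worse once dissociated.

Leave the membrane intact throughout the four hours with PMA, ionomycin and brefeldin A. Release the cells only at the end, using collagenase D and DNase I for half an hour at 37°C, and then filter and stain. The evidence is an unquantified observation, so compare the two sequences on matched duras for viability, absolute live counts and cytokine staining.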